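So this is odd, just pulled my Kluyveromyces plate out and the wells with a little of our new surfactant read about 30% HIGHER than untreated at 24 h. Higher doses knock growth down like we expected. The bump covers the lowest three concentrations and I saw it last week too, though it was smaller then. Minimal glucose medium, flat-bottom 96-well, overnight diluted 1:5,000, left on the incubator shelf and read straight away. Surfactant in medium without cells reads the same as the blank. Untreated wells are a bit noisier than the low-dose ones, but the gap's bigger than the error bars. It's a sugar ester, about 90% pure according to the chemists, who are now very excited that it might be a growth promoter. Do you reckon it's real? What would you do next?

My bet is that the OD difference is real, but it isn't extra growth. At 1:5,000 without shaking, cells settle and grow as separate microcolonies, and light passes through the gaps. A little surfactant could spread them into an even layer, which should read higher for the same biomass. That would also explain the noisier untreated wells, since their readings depend on where the colonies lie, and your cell-free control wouldn't catch it.

If you still have the plate, you can check today:

- Before disturbing it, compare untreated and low-dose wells under an inverted microscope, looking for patches or rings versus a smooth lawn.
- Pipette the wells up and down thoroughly, avoiding bubbles, and reread immediately. If the gap closes, it was cell distribution.
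- If it persists, bring untreated and low-dose wells to the same surfactant concentration and volume, mix and reread. This evens out meniscus effects and stubborn clumping.

If the gap survives all that, the next candidate is nutrition. The yeast may use the ester, or free sugar and fatty acid in the other 10%. Compare the dose with your glucose, since a few mg/L can't supply the carbon for 30% more biomass. Small amounts of unsaturated fatty acid can help oxygen-limited yeast, though, so ask the chemists what's in it.

For the next run, I'd compare untreated cells, your three low doses, matching amounts of the parent sugar and fatty acid, and an unrelated surfactant such as 0.01% Pluronic F-68. Avoid Tween 80, which supplies oleate. Use three independent overnights, start at OD 0.05 in 200 µL to encourage an even lawn, and scatter treatments across the interior wells to rule out edge effects. If you shake for aeration, check that it keeps the cells suspended, since it can also pile them up. Read during growth and at the plateau to separate rate from yield.

The decider is dry weight, or counts of well-dispersed cells, from shaken flasks with and without the best dose. I'd ask the chemists to hold the celebrations until that goes up too.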